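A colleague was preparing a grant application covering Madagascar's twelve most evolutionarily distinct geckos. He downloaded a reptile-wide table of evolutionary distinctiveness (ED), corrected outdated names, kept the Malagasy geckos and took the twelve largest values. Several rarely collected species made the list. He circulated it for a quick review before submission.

Species absent from a phylogeny get their published ED by imputation, and those values can be biased even where tree-derived ones are dependable. This list treats both alike. Averaging over a genus or family exaggerates ED by roughly two fifths, so the rarely collected geckos may have displaced better candidates. Sharing relatives' ED can nearly halve it, so rejected species need attention too. A hybrid's good average does not guarantee individual scores.

He should establish which entries were imputed and how. He should then sample complete dated trees of all geckos, preserving the molecular topology and placing missing species within their genus or family. ED is the root-to-tip sum of each branch's length over its number of descendant species. He should rank median values before restricting to Madagascar. Because the biases are not consistent across labs, he should also plot published against recalculated values by method.

Failing that, each imputed gecko needs independent support for inclusion or exclusion, such as a dated split from its closest living relative. Those without any should appear as unresolved.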